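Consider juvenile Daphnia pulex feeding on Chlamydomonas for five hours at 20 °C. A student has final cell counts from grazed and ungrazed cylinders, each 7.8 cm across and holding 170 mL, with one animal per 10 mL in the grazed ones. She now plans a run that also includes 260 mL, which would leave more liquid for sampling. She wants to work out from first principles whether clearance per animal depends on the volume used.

Begin with the counts. If N animals each clear F millilitres per hour from volume V, and algae grow at rate k, density obeys dC/dt = (k − NF/V)C. Controls obey dC/dt = kC. From equal starting densities, the final control and grazed densities satisfy ln(Cc/Cg) = NFt/V, so

F = V × ln(Cc/Cg)/(Nt).

The control cancels k, but anything that alters F remains in the answer. Vessel shape is one such thing. As water depth h rises relative to internal diameter D, animals rest more, swim more slowly and clear less, probably because more climbing and resting mean fewer food encounters. Oxygen and control densities need not change at all.

Define r = h/D. Adding water to her present cylinder raises r and should lower F. Widening it at constant depth lowers r and should raise F. Neither isolates volume, so she must fix r.

For a cylinder, V = πD²h/4 = πrD³/4. Hence, in millilitres and centimetres,

D = (4V/(πr))^(1/3) and h = rD.

Her existing ratio is about 0.45, so 260 mL requires D = 9.0 cm and h = 4.1 cm.

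Absolute depth has still increased, and this scaling is reasoned rather than directly tested. She should therefore repeat both volumes at a second ratio, such as 0.75, with diameters of 6.6 and 7.6 cm, and test the volume-by-ratio interaction.

Other influences on F must stay equal, including body size, animals per litre, starting food and intermittent mixing. Each geometry needs about six grazed vessels and six controls, with oxygen and control densities checked across shapes. Running them together also compares the old vessel with its replacement before she switches.

To examine behaviour, she can film from two perpendicular directions and divide total distance by total time, rests included. Nothing above makes F proportional to speed, so speed cannot correct clearance. Much taller vessels, directional light or predator cues would call for fresh measurements.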